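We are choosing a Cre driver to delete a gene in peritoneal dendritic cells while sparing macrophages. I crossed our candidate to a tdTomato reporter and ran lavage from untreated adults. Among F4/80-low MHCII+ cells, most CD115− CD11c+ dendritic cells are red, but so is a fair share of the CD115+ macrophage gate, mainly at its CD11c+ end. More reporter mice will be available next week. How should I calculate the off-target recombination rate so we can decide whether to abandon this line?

Hold off on rejecting the driver, because some of those red cells may be its intended targets. In the resting cavity, the CD115+ CD11c+ population contains apparent conventional dendritic cells (cDCs) alongside monocyte-derived macrophages. Neither CD64 nor CD206 cleanly distinguishes them, but intracellular RELMα gives a workable division.

Next week, surface-stain on ice, fix, permeabilize and add anti-RELMα, with a matching fluorescence-minus-one control. Confirm that tdTomato survives this processing. Within live, lineage-negative F4/80-low MHCII+ singlets, build two pools without looking at the reporter. The macrophage pool comprises every CD115+ CD11c− cell and the RELMα+ double positives. The cDC pool comprises CD115− CD11c+ cells and the RELMα− double positives. Treat Ly6C+ cells in that last gate as probably monocyte-derived.

For each animal, divide red macrophages by all macrophages to obtain the off-target rate, and calculate targeting efficiency likewise in the cDC pool. Score F4/80-high macrophages separately.

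Red cells concentrated among RELMα− double positives would fit cDC targeting, whereas red RELMα+ cells suggest real leakage. This assignment has modest support and does not guarantee purity, so check Flt3L dependence before claiming strict specificity.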